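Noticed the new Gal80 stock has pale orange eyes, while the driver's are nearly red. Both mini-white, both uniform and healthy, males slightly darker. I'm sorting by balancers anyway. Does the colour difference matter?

No, the difference doesn't matter. Mini-white expression depends heavily on insertion site and copy number, so anything from pale yellow to nearly red is normal, as are slightly darker males. Eye colour isn't a reliable guide to how well the Gal80 works, either.

Carry on sorting by balancers. The driver's darker colour will probably mask the orange once you combine them, so don't rely on the eyes to confirm that a fly carries both.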